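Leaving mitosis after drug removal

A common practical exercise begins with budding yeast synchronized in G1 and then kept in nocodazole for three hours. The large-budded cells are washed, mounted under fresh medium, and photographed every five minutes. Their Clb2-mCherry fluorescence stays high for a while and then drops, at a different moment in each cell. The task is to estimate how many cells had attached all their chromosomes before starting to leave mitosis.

These traces cannot supply that estimate, because Clb2 destruction reports APC/C activity whether or not attachment is complete. Slippage through an active checkpoint remains common once the drug is gone, and counting every complete decline as recovery can overstate satisfaction more than twofold. The initial pause offers no assurance.

Repeat the recording from G1 with Mad2-GFP as an attachment proxy. For each fully degrading cell, measure Mad2 localization at the start of sustained Clb2 loss. Count it as satisfied only if that value lies below 1.1 times the G1 maximum, and otherwise record slippage.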